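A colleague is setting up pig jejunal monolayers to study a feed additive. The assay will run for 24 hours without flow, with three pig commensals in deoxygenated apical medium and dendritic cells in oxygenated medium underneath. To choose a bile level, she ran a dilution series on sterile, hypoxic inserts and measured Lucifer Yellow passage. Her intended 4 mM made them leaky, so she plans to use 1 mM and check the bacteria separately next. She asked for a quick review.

The inserts that leaked were sterile, whereas her assay will contain live bacteria. Under apical hypoxia, bile alone can kill epithelium and commensals alone can overgrow it, yet together they may leave it intact. Dropping to 1 mM could permit overgrowth, and her next check could wrongly condemn the inoculum.

She should run 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, with and without bacteria, keeping dendritic cells and apical hypoxia throughout. Sterile 0 and 4 mM inserts in air will reveal oxygen's contribution. At 24 hours, she should measure live/dead staining, dye permeability, basal cytokines and each strain by viability qPCR.

A dose passes if its inoculated inserts match hypoxic inserts with neither bile nor bacteria, within replicate variation. The bile-only and bacteria-only inserts are allowed to fail. She should take the passing dose closest to the level she needs to model in pigs.

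Evidence for this protection is narrow and may not transfer between species, so she should confirm it for each animal's cells and each consortium.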